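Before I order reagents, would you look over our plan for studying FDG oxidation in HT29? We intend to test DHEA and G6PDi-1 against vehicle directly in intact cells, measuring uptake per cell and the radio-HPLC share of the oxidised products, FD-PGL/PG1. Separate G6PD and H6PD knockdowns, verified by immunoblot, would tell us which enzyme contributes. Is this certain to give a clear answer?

It is the right design, though results vary from lab to lab, so your own run has to establish the direction. Expect 100 µM DHEA and 50 µM G6PDi-1 to raise both measurements, a response that inhibition of glucose-6-phosphate oxidation in lysates would never lead you to predict. Without drugs, expect G6PD knockdown to leave about a third of the product share, and H6PD knockdown to leave it much as it was.

Begin at 1 g/L glucose, dose an hour before the tracer or with it, and allow an hour for labelling. For the knockdowns, use 12.5 nM siRNA pools, include a non-targeting pool, and add FDG at 72 h.

Agree now on how you will read the drug results. If the share goes up, it cannot track inhibition in those conditions, even though the enzyme may be inhibited. If it stays level, verify drug activity and a peak well above background before interpreting it. If it goes down, the conventional reading applies to that drug in your model.

Order the reagents, and let the knockdowns settle the enzyme question.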